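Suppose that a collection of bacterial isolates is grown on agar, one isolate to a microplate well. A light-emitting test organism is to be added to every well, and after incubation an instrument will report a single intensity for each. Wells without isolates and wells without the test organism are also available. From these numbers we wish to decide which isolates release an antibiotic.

The conventional choice is to add the organism in an agar overlay, but this fixes some cells where a poorly diffusing antibiotic may never reach them.

Let B be background, S the uninhibited light, f the fraction of cells spared, and c the isolate's other effects, such as competition. The reading is approximately

L = B + cfS.

Since S is roughly 1,000 to 100,000 times B, a surviving rim with f = 0.01 and c = 1 leaves about 10 to 1,000 times background. A potent producer thus stays bright.

Could we accept partial dimming instead? We cannot, because c varies unpredictably, and one reading cannot separate c from f. The dependable case is f near zero, where L approaches B whatever c is.

Two rules follow. First, add the organism in broth, so that no rim is held out of reach. Second, read at 24 to 48 hours and require

L ≤ blank mean + 4 × blank SD,

using wells without the test organism as blanks. Weak producers will be missed, and severe competition or acidification can also darken a well, so confirm hits separately.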